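Dear student,

Markers earn their reputations in particular settings, and when you take them elsewhere they may label cells that nobody thought to test.

People who reprogram rat fat stromal cells into myelin-forming cells meet this at once. Several standard markers of the desired cell are already present in the starting material, and another appears after only partial conversion. Trusting them exaggerates success, so each must be checked against control cultures. What matters is always who else carries the label.

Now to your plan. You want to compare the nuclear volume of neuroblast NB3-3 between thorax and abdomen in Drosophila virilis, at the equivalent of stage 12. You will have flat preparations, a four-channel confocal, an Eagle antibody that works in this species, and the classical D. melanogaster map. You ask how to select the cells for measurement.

You would be borrowing an identifier across both species and body regions. Eagle and a map position could admit a second cell type, much as those markers admit unconverted cells, and you would mistake a change of cell for a change of size.

There is a specific reason to suspect this. In melanogaster at stage 12, thoracic hemisegments have five Eagle-positive neuroblasts and abdominal ones four. The extra cell, provisionally NB3-4, is Msh-positive and stands in the expected place of NB3-3, which is its Msh-negative lateral neighbour.

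I cannot promise that virilis agrees. Validate Msh, Engrailed and Deadpan antibodies, then catalogue every Eagle-positive neuroblast in both regions. If the pattern is conserved, removing the Engrailed-positive pair should leave three thoracic cells and two abdominal ones. Confirm the Msh-negative one with Ems in sibling embryos, and measure that cell.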